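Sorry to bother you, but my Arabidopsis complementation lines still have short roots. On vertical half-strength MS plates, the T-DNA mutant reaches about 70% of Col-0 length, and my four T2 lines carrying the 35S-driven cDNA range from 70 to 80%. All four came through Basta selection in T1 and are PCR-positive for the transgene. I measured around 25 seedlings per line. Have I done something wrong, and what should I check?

Nothing you describe suggests a mistake. My best bet is poor expression, since Basta resistance and PCR don't show that your cDNA is active. T2 segregation alone wouldn't explain this, because full rescue in three quarters of seedlings would average about 92% of Col-0.

I'd check these in order:

1. The transgene may be silenced, especially in SALK or GABI backgrounds, which already carry 35S sequences. Run RT-qPCR on roots alongside Col-0 and the mutant. If expression is low, screen 15 to 20 more lines or switch to the UBQ10 promoter.
2. Another mutation may cause the short roots. Check a second allele, or backcross and see whether short roots follow the insertion in the F2. If they don't, you are probably complementing the wrong gene.
3. The protein may not work. Sequence the construct, check the splice isoform and start codon, and remove any tag.
4. The 35S promoter may give the wrong dose or pattern. Suspect this if expression is strong and a second allele also has short roots.

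If you rebuild, use the untagged genomic gene with about 2 kb upstream and 0.5 to 1 kb downstream, which addresses all but the second cause. Meanwhile, genotype individual T2 seedlings after measuring them on Basta-free plates. Comparing carriers with their noncarrier siblings can reveal partial rescue.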